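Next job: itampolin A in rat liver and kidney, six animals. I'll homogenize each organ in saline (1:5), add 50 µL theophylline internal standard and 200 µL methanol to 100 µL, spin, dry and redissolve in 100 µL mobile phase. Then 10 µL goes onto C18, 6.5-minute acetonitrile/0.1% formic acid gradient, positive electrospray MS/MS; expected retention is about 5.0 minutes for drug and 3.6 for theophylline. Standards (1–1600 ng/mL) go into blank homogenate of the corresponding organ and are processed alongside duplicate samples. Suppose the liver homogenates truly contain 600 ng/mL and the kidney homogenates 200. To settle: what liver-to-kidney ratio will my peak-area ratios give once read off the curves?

Let's follow the drug through the tube and look for anything that treats a sample differently from its standard. Saline is a poor solvent for a large, hydrophobic compound, so much of the drug will sit on membranes and protein. That is fine provided we pipette well-mixed whole homogenate. Methanol then releases it, although some may stay in the pellet, stick to the plastic during drying or fail to redissolve. Theophylline is small and polar, so it won't track those losses. However, our standards go through the same steps in the same organ matrix, so even a 50% loss is built into the slope. To distort the ratio, recovery would have to differ between spiked and dosed tissue, and by different amounts in the two organs. With roughly 60% methanol denaturing the proteins, that is unlikely to be large. We also have only 20 to 60 ng in each tube, so a solubility ceiling is improbable and would show as a bent curve.

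Methanol also extracts phospholipids, and the saline brings sodium. The salt mostly elutes at the solvent front, well before either peak, while formic acid favours the protonated ions. Lipids could suppress the drug at 5.0 minutes without affecting theophylline at 3.6, and liver and kidney may differ in this. That would matter with one shared curve, but each organ has its own. What remains is variation between animals, perhaps 10 to 15% as a rough estimate, against a threefold difference.

So we should read about 600 ng/mL for liver and 200 ng/mL for kidney, both well within range, giving a liver-to-kidney ratio of about 3. The raw peak-area ratios need not be exactly threefold apart, because the two slopes can differ. Since both organs were homogenized 1:5, the same ratio holds per gram of tissue.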